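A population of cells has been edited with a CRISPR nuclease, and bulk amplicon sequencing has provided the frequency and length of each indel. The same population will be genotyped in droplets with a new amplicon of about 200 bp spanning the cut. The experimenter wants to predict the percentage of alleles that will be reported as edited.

An allele is counted only when its product supplies enough reads within a cell. Deletions exceeding roughly 40 bp can fail this requirement in short amplicons, even with both primer sites present.

Let E be the bulk edited fraction and L the share of edits that are such deletions. Then E × L of all alleles are at risk. Scoring them as unedited leaves E × (1 − L), the small-indel frequency. Plan on that figure instead of E. Support for this estimate is limited, so check it by comparing deletion lengths in matched bulk and single-cell samples.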